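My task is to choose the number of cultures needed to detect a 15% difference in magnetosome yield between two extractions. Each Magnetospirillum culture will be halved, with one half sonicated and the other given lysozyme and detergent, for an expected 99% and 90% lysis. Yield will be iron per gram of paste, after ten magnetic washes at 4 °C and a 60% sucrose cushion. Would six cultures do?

Most people would worry about some cultures being richer than others, but halving each one lets me compare within pairs. I'm less comfortable that the outcome lumps together all the material surviving a separation. Unwanted survivors raise such a figure, and if they differ between treatments, averaging never removes the bias. I remember that mildly washed tissue pellets, used to measure aggregates of an actin-binding protein, probably contain mostly its normal form, and can even reverse a comparison.

In my tubes the unwanted survivors would be whole bacteria, starting out ten times as numerous after lysozyme. Six cultures might give a convincing significance test in favour of the method that releases less.

Unlysed cells can last through all ten washes and the cushion, and magnetite is put at only 25–45% of their iron. If they are recovered as efficiently as free magnetosomes, the reading is about 25–45% high at 90% lysis, and 2–4% high at 99%. The direct evidence is thin, but that gap exceeds the effect I'm meant to detect.

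So the replicate number must wait for a pilot. I'll count cells with a permeant DNA stain before and after each disruption, scan many low-magnification electron microscopy fields, and disrupt and repurify any product containing cells. Then I'll size the experiment from paired iron differences between cell-free preparations.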